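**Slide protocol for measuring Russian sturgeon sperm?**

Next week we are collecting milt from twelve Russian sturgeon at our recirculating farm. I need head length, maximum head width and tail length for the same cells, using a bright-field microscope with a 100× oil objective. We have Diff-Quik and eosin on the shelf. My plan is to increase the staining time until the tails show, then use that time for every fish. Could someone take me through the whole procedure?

**Best answer**

Order Spermac before you collect, because the choice of stain matters more than any adjustment of timing. Diff-Quik makes Russian sturgeon sperm heads swell even after fixation. The normal schedule already does so without revealing tails, and a minute per solution buys only faint tails with badly swollen heads. Five-second dips avoid the distortion but leave almost no tail to trace. Eosin likewise gives poor outlines when brief and enlarged heads when prolonged. Using one time for all twelve fish would simply give you twelve biased sets of measurements.

Here is the full procedure:

1. Make your smears and immerse a few in the Spermac fixative for 5 minutes.
2. Let them air-dry for 15 minutes at 37 °C.
3. Stain for 1 minute in solution A and wash in tap water. Repeat with B and then C, washing after each.
4. Air-dry again and take photographs at 1000×.
5. Examine shape as well as contrast. Heads should be roughly 8 µm long and around 1.5 µm wide or slightly less, with tails of roughly 50 to 55 µm. These sizes count the acrosome as head and the midpiece as tail. Rounded or much broader heads suggest swelling, whereas much shorter tails suggest unstained tips.
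6. If those slides look right, process the rest and measure about 30 cells per male with the same boundaries.
7. Log cells showing an acrosomal filament separately, as their acrosomes have reacted.

Expect dimensions close to electron microscopy values. However, the advice rests on few fish and on judging stains by eye, so do not skip step 5.

If the kit is delayed, you can mix a drop of Trypan Blue with 10 µL of fresh semen, smear it, wait 2 minutes and rinse. It outlines heads well, but you must verify tail visibility, and its measurements have not been checked against reference values. You can still use eosin-nigrosin for membrane integrity.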